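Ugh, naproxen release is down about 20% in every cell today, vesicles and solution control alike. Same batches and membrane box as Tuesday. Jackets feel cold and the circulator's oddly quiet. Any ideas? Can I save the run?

Your circulator has almost certainly stopped. Cells at room temperature instead of 32 °C could easily lose 20%, solution control included. Measure and record one receptor's temperature now, then check power, water level and the safety cutout. If the bath is warm but nothing flows, look for an airlock, kinked hose or stuck pump, and borrow a circulator if necessary. Check that the stirrers are turning too.

The run won't be comparable with Tuesday's, and normalising to the control won't rescue it, because temperature also changes bilayer permeability. If it's early, restart with fresh membranes, receptor and doses. Otherwise, keep it as a rough comparison within today only, and repeat.

Before redosing, allow 30 minutes of circulation and confirm the temperature in the last cell on the loop.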